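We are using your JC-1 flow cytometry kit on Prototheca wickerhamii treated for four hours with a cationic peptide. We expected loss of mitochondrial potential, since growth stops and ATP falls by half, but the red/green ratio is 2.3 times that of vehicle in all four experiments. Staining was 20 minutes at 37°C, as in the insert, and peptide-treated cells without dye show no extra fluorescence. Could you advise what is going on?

The rise need not mean hyperpolarisation. In P. wickerhamii even the depolariser CCCP can raise the JC-1 ratio, though why and how generally is unknown. The peptide may also permeabilise cells, admitting more dye.

Add 20 to 50 µM CCCP to vehicle and treated cells ten minutes before staining, run SYTOX Green in separate tubes, and inspect both JC-1 channels.

- Unless CCCP clearly lowers the vehicle ratio, report only possible mitochondrial perturbation. Don't invert the scale, as JC-1 may not be tracking potential.
- Increased uptake is likely if treated cells are brighter overall or SYTOX positive. Wash off the peptide and compare each sample with its own CCCP control.
- Nonspecific aggregation is possible if red survives CCCP. Lower the dye concentration and check its location microscopically.
- True hyperpolarisation, perhaps from ATP synthase inhibition, is possible if cells are intact and CCCP lowers both ratios.

Confirm any direction with another probe, such as TMRE, that passes its own CCCP control. If permeability differs, use oxygen consumption instead. Inhibited ATP synthase should give slow respiration that CCCP restores.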